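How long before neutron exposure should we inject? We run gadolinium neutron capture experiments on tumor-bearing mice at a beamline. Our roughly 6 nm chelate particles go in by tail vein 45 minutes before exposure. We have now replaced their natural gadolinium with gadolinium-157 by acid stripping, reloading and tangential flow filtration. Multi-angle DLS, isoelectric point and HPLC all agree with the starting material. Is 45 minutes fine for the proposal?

Leave that number open. The isotope should not affect clearance, but the processing might. Losing the smallest particles near the renal cutoff can keep much more gadolinium circulating, where it captures neutrons in healthy tissue. Extra angles will not rescue DLS, since particles this small scatter almost equally in all directions and the largest still dominate.

Put both materials through Taylor dispersion coupled to ICP-MS, fitting summed Gaussians to distinguish fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance, respectively. Divide thermal energy kT by 3πηD, with η the viscosity, for diameter.

Even identical diameters leave you needing a biodistribution run. For each material at full dose, take three or more mice at 45 minutes, 1, 4 and 24 hours, and one week. Measure gadolinium in blood, tumor, kidneys, liver, spleen and exposed tissues, calibrating for the enriched isotope. Request exposure once blood and surrounding tissue have emptied and tumor content is still high. The proposed mechanism is unproven, but this run answers your scheduling question directly.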